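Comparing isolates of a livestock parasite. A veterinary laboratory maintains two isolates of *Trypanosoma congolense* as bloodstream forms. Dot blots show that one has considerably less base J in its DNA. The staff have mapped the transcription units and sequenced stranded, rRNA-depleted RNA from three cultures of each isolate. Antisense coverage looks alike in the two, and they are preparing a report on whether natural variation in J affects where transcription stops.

The telling detail is that a question about base J has been put only to depleted libraries. In the related *T. brucei*, these libraries hardly respond to J loss, although poly(A) libraries show antisense peaks near termination sites. Dilution is the probable cause, since depletion yields some 10 to 100 times more resting antisense. A component making up a hundredth of the signal can rise tenfold and add only 9% to the total.

The laboratory should make stranded oligo(dT) libraries from the same six RNA samples. The depleted data remain useful, because broad increases of the kind caused by H4v loss can escape poly(A) selection. For each preparation, the staff should count antisense in sliding 5 kb windows, normalize per million mapped reads, and divide the low-J isolate by the other. They should then look separately at unit ends and whole units.

Whether *T. congolense* follows this pattern is uncertain. Comparing one isolate's antisense between the two preparations will show whether a similar background gap exists.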